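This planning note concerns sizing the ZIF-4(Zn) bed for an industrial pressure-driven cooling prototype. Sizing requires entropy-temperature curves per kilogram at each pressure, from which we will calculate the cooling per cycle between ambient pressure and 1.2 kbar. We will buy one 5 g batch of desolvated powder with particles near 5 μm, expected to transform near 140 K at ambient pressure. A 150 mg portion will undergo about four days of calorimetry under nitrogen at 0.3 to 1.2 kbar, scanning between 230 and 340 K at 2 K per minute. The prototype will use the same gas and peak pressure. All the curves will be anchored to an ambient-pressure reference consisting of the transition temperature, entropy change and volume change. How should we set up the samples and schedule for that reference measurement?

The usual arrangement would be to measure a fresh portion at ambient pressure whenever convenient. That works if it represents the material that produced your pressure curves.

One mixed batch takes care of differences in synthesis and particle size, and using 150 mg leaves plenty. Your 340 K limit is far below thermal amorphization, and the powder is already desolvated.

Nitrogen, however, does more than transmit pressure, because it can enter the pores of ZIF-4. Near 140 K, even an atmospheric nitrogen purge could load the framework and shift or suppress its collapse. The empty-framework reference therefore needs helium.

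Your calorimetry portion will also spend four days in dense nitrogen. Each scan takes 110/2 = 55 minutes, allowing dozens of cycles. Repeated filling and transformation could leave retained gas, defects or a changed phase fraction, altering all three reference values. Lasting change is only a risk, but nothing stated excludes it, and a fresh portion cannot reveal it. Since your prototype will experience the same gas and peak pressure, the exposed material is the relevant one for sizing.

I would therefore measure the reference after the pressure run, on the recovered powder, with an untouched portion measured identically for comparison. Transfer both dry and evacuate them at room temperature to constant mass, avoiding a bake that might erase the change. Use calorimetry under helium through roughly 100 to 200 K for transition temperature and entropy, continuing upward for the heat capacity that connects to your curves, and low-temperature diffraction for volume change. If the portions differ, use the recovered values.

I expect the transition to survive, possibly shifted or weakened, although I am much surer of the schedule than of that prediction. The one further precaution is to determine nitrogen uptake over your operating range before sizing, because adsorption heat could be a large part of the cooling and the empty-framework reference cannot supply it.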